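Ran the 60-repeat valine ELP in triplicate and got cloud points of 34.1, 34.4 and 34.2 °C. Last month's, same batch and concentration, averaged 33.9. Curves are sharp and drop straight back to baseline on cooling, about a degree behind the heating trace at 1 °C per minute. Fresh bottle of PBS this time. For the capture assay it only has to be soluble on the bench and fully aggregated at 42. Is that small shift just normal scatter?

Yes, that's normal scatter. Today's mean is 34.2 °C, about 0.3 °C above last month's, and differences of half a degree or so between days are routine for cloud points. Your triplicates agree more closely because they share the same buffer and instrument conditions. A slight difference in salt in the fresh PBS, in the dilution or in the temperature reading could each account for the shift, and it isn't worth working out which.

The curves sound healthy too. A sharp rise and a full return to baseline show a clean, reversible transition. A lag of about a degree on cooling is expected at 1 °C per minute, since the sample trails the holder and the aggregates take a little time to redissolve.

You have around 10 °C of margin above a normal bench and nearly 8 °C below your capture temperature, so go ahead with the assay. That margin applies at the concentration and in the buffer you measured. Substantial dilution raises the cloud point and extra salt lowers it, so run one curve in the final assay mixture if it is very different.

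For the capture itself, allow five to ten minutes for small tubes to reach 42 °C in a block or bath. If you collect by spinning, prewarm the rotor and any wash buffer, and take off the supernatant promptly, because the pellet starts to redissolve as it cools through the low thirties.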